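A test that demands little can miss a real difference. I've been reading about steroid-treated zebrafish larvae, whose muscle can look intact, probably because resting animals barely strain it. Warming them to provoke swimming just before fixation makes the weakened fibres detach.

Likewise, an antifungal that blocks unsaturated fat synthesis can seem useless against Cryptococcus in air, yet inhibit it at tissue levels of carbon dioxide, possibly through membrane remodelling. Both standard tests omit the condition that makes the difference count.

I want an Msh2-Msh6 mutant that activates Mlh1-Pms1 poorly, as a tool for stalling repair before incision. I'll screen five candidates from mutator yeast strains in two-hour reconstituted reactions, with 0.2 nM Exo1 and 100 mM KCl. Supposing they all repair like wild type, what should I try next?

I'd have tried just one undemanding setting, where weakness may cost nothing. My buffer would correspond to the resting larva or the ordinary air, and I could discard the very tool I need.

Neither reading tells me which challenge to add. For these proteins, salt is a known one, though from a single mutant: an activation defect plain at 140 mM KCl can vanish at 100 mM, while repair still requires the endonuclease.

So before making more mutants, I'll compare these with wild type at both totals, including salt from protein stocks. I'll run thirty-minute nicking assays at matching concentrations, and pursue candidates that fall behind at 140 mM while wild type holds up.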